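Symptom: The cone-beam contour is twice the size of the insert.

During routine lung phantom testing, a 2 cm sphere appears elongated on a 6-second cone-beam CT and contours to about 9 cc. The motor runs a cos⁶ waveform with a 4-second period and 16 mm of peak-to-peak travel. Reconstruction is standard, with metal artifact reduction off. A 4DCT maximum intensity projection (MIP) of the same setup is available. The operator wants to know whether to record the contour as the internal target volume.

This volume is expected, and the ordinary comparison with the MIP applies.

Fast scans become misleading when a target that dwells at exhale also travels a long way. For a 2 cm sphere at amplitudes of 15 mm or more from center, most of the path appears in too few projections to contour, and the volume collapses to about 1.2 times the static size. Here, 16 mm peak to peak is an amplitude of only 8 mm. That is within the range, up to 10 mm, where the fast scan shows the complete envelope.

1. Calculate the static volume from V = πd³/6. A diameter of 2 cm gives 4.2 cc.
2. Calculate the swept volume from V + πd²A/2. With A = 0.8 cm, this is 9.2 cc, so motion explains the doubling.
3. Check that the scan covered a whole cycle. Six seconds exceeds the 4-second period, so you do not need repeats to allow for a partly sampled breath.
4. Contour both the cone-beam image and the MIP at −600 HU, then remove artifacts by hand in the same lung window. Using one procedure keeps display choices from creating a difference.
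5. Register the images on the stationary phantom body. Aligning on the sphere could conceal a position error.
6. Compare volumes and overlap. Both contours should be near 9 cc. Dice overlap, which is twice the shared volume divided by the sum of the two volumes, should be around 0.8.
7. If the contours agree within your local tolerance, record the cone-beam volume as the internal target volume. If they disagree, recheck the programmed travel, threshold and registration.

No correction factor or change of protocol is needed for this setup. The elongated shape is simply the region through which the sphere moves.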